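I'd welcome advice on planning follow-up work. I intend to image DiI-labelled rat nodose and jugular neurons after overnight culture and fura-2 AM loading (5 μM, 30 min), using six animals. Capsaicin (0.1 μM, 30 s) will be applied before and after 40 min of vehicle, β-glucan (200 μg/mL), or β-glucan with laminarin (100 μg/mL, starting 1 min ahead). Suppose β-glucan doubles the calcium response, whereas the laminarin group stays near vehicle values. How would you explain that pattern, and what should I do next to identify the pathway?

Your fura-2 ratio reports free cytosolic calcium, here mainly from entry through TRPV1 and the voltage-gated channels it recruits. Without sensitisation, the second response should be similar or smaller, as your vehicle group will show, so a doubling is meaningful.

Could laminarin simply suppress that signal? It would need to halve the capsaicin response to conceal an intact doubling. A soluble, essentially neutral glucan at 100 μg/mL has no obvious means of doing so, with negligible osmotic or optical effects, whereas competition at glucan receptors is well established. A laminarin-only group in the follow-up would confirm this cheaply. The other consideration is that overnight cultures retain satellite glia and some macrophages, which could detect glucan and release sensitisers within 40 minutes. That would change where the receptor sits without undermining the blockade.

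The likeliest explanation is that β-glucan sensitises these neurons through a laminarin-sensitive receptor, most probably Dectin-1. I would confirm that with knockdown or a blocking antibody validated in rat, localise the receptor, and compare mixed with neuron-enriched cultures. Then test Syk inhibition, followed by phospholipase C or protein kinase C inhibition, an antioxidant and TRPA1 blockade. Run each inhibitor without glucan too, since several can alter capsaicin responses directly.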